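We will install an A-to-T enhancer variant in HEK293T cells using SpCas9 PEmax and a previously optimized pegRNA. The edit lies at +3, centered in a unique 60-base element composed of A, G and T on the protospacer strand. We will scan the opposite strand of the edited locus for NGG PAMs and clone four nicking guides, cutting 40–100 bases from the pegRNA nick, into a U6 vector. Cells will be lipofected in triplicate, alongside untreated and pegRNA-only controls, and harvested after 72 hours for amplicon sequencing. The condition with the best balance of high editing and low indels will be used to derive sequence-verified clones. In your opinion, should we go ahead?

The element's composition is the first thing to check against your guide search. With only A, G and T on the protospacer strand, the opposite strand contains no G across those 60 bases and so cannot offer an NGG PAM. An A-to-T change does not create one. This effectively rules out an edit-specific PE3b nicking guide with standard SpCas9.

Your plan, however, uses more distant nicks. With the edit at +3 and centered, the element extends roughly 27 bases to one side of the pegRNA nick and 33 to the other. Cas9 cuts three bases from its PAM, so nicks 40–100 bases away use PAMs in the flanking DNA, where the restriction does not apply. As a rough estimate, those two windows would contain seven or eight suitable PAMs at balanced base composition. AT-rich flanks would offer fewer, but four is plausible, and your scan will settle that before cloning.

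The edit leaves the pegRNA's PAM intact, so renicking is possible. However, +3 lies in the seed, where the new mismatch should reduce recognition, and the pegRNA is already optimized. Nicking the second strand can also increase indels, but that is exactly what your amplicon comparison with the pegRNA-only control measures. Mismatch repair is a limited concern because it is partly impaired in HEK293T cells, and 72 hours is a reasonable point for comparing guides. Extra chromosome copies may make fully edited clones less common, but sequencing the clones should reveal remaining wild-type alleles.

I would go ahead as planned. The PAM-free stretch falls short of the region where you need nicking sites, and your controls cover the main remaining risks. I am fairly confident in the design, although the gain over the pegRNA alone will depend on the locus.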